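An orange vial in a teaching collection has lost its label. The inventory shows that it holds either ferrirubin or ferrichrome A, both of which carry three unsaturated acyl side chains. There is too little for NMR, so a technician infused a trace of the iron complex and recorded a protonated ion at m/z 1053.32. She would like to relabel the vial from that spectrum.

A mass spectrum reflects elemental composition, so begin by asking whether the candidates share a formula. Ferrirubin carries anhydromevalonyl groups, and ferrichrome A carries methylglutaconyl groups on the same peptide ring. Each methylglutaconyl has one more oxygen and two fewer hydrogens, adding 15.995 − 2.016 = 13.979 Da. Three add 41.94 Da. Protonated ferrirubin lies at 1011.38, which puts ferrichrome A at 1053.32. Both contain one iron atom, so the metal cancels out of the difference.

Bound iron becomes an obstacle when the choice is between ferrirubin and its cis isomer, ferrirhodin. Those complexes have equal masses and similar fragments, and they must be stripped of metal before MS/MS can tell them apart. Here the inventory offers two different formulas, and the intact mass decides between them.

The technician can therefore read her spectrum in the ordinary way. She should confirm single charge from the isotope spacing, look for the small iron-54 peak two units lower, and label the vial ferrichrome A.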